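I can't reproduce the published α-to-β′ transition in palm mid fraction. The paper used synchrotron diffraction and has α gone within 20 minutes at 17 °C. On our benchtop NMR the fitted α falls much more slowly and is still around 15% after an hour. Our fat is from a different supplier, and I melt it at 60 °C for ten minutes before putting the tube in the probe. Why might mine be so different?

The likeliest reason for the slower fall is thermal history. A small synchrotron sample reaches 17 °C very quickly, whereas an NMR tube going in at 60 °C can take ten minutes or more, and releases heat as it crystallises. Your α therefore forms later and under different conditions. Put a thermocouple in a dummy tube to check, including whether the probe really holds 17 °C. Then copy the paper's cooling as closely as you can, using a stirred bath and a shallow fill, and start the clock at temperature. I would also melt at 80 °C for 15 minutes to exclude crystal memory.

Next, some or all of that 15% may not be α. If you fit one function per form, the α Gaussian can absorb signal that the β′ function misses. Follow a tube for several hours and again the next day. A continuing fall towards zero suggests slow transformation, while a steady plateau suggests a floor in the fit. In that case, add a CPMG echo train and fit distributions, with α, as exp[−½(t/T)²], restricted to 11 to 13 µs, damped sincs plus fast exponentials for β′, and separate semisolid and liquid classes. That window suits cocoa butter, so confirm it for your fat by diffraction. Check too that you and the paper express α on the same basis.

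The fat itself could also account for it. Palm mid fractions vary widely, and diacylglycerols in particular delay this transition. Compare iodine value, triacylglycerol profile and diacylglycerol content, or ask the authors for some of theirs.

If the gap remains, run diffraction on your fat with your cooling profile. Should α persist there too, the slower transition is real.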